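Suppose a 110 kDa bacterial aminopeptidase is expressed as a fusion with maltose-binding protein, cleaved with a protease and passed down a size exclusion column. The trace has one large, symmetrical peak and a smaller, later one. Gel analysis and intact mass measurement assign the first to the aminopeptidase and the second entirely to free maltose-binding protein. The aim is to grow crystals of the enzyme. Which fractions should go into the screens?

Begin with what the trace records. The column sorts molecules by their size in solution, and the detector reports absorbance. Peak area therefore reflects how much material is present, and says nothing about its ability to crystallize.

It follows that choosing the largest peak can lose crystals when two peaks are different assemblies of the target. One His-tagged bacterial protein is reported to crystallize only from its initially small dimer pool. With a trace of that kind, each pool deserves its own immediate screen.

Now account for the peaks here. Cutting the fusion releases one tag for every enzyme chain. The tag, at a little over 40 kDa, is much smaller than the enzyme and should elute later. The gel and mass assign the late peak to exactly that product. It contains no aminopeptidase, so it cannot supply another crystallizable form of it.

That leaves one target pool, and the usual choice is correct. Discard the tag peak, combine the clean fractions of the main peak, concentrate them and set the screens.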